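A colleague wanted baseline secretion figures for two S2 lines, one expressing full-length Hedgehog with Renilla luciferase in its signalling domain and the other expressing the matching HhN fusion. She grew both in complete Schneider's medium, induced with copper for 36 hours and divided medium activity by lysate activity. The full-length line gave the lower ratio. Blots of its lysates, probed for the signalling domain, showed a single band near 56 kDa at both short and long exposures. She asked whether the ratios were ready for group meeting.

Her calculation is appropriate, and she can present it.

The concern with this sort of comparison is incomplete maturation. Hedgehog uses cholesterol as a reactant when it cleaves itself, and fly cells cannot make sterols. During overexpression, serum may supply too little. Precursor then lingers in the endoplasmic reticulum, contributes light to the lysate and lowers apparent secretion. Such cultures need extra cholesterol before and during induction.

Her blot shows that this has not happened. The uncleaved fusion would run near 80 kDa, and even the long exposure shows only the processed form. The processed fraction, f = processed/(processed + precursor), is effectively 1. Her medium supports complete cleavage at this expression level, so she has no reason to titrate a supplement or repeat the induction. Dividing her ratios by f would leave them unchanged.

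She should finish in the ordinary way:

1. Subtract the appropriate medium and lysate backgrounds, measured from untransfected cells.
2. Scale each reading to the total volume of the fraction it came from.
3. Calculate R = medium activity/lysate activity for each culture.
4. Confirm that both lines were healthy, using cytoplasmic firefly luciferase if they carry it.
5. Plot R for independent inductions, show the blot alongside, and state the medium and collection time.

Her conclusion should be that, under these conditions, processed Hedgehog is released less readily than HhN relative to the amount in the cells. She should not turn that difference into a number for anchor strength. The proteins also traffic differently, and HhN itself accumulates in the endoplasmic reticulum and Golgi. As baseline secretion figures for the two lines, her ratios stand.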